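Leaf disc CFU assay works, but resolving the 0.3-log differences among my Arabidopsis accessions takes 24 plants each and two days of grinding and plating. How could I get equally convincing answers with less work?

I would switch to a luminescent strain, such as DC3000 or ES4326 carrying a chromosomal luxCDABE operon, and keep plating for confirming the key results. Light output tracks bacterial numbers well, so you can punch discs into a white 96-well plate and read them without grinding, diluting or waiting for colonies.

Float each disc on a little 10 mM MgCl2, keep the same side up, and leave the plate in darkness for about ten minutes so that the leaf's own afterglow fades. Read two or three discs per plant and average their log values. Calibrate once by reading and then plating the same 30 or so discs across your range of infection, including contrasting accessions, because leaf thickness and pigment can affect the signal. Sample before tissue collapses, as light output also depends on bacterial metabolism.

That saves handling, but using fewer plants requires less scatter. Needing 24 for a 0.3-log difference suggests a standard deviation near 0.35 log, and bringing that down to 0.25 would give the same power with about 12. To find the noise, measure separate leaves from a few plants and plate each extract twice. If leaves differ most, pool discs from three or four leaves of matched age. If plants differ most, put every accession in every tray, randomize positions and include tray as a block in the analysis. If duplicate platings disagree, improve the mixing and count more colonies. Three runs of six to eight plants are also more convincing than one large run.

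Without a luminescence reader, collect pooled discs straight into racked tubes with steel beads, mill them together, dilute with a multichannel pipette and spot 10 µl drops on square plates. Alternatively, skip grinding by shaking the discs for an hour in MgCl2 with about 0.01% Silwet L-77, after checking recovery against ground samples. Bacterial DNA qPCR is useful if you need to freeze samples for later, but it counts dead cells too and saves little work.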